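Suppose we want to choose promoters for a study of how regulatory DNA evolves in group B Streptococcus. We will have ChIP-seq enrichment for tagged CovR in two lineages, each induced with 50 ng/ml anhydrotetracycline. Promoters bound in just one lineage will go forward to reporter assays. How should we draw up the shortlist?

Start from the signal. Roughly, enrichment above background is proportional to occupancy multiplied by recovery. Occupancy depends on DNA sequence, CovR abundance and phosphorylation. A peak is called when enrichment crosses a threshold.

It follows that identical promoters can receive opposite calls. Abundance, phosphorylation or recovery might be responsible, and the calls cannot tell us which.

We therefore vary induction, using 50 and 200 ng/ml in both lineages, and measure abundance by Western blot and phosphorylation by Phos-tag. Define a pass as enrichment above fourfold with an irreproducible discovery rate below 0.05. Then:

Shared = (A passes at either dose) AND (B passes at either dose).

Compare the remaining sites individually, separating promoters from other DNA. Weak enrichment above onefold stays unresolved.

Is this certain to uncover every shared site? No. Higher induction narrows the gap in rich-medium exponential cultures, but whether it restores sites favored by low phosphorylation is unsettled. Labs' findings on phosphorylation also conflict, so check both lineages against your blots.

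Shortlist promoters that differ in sequence and remain unbound in one lineage at both doses, flagging any phosphorylation mismatch.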